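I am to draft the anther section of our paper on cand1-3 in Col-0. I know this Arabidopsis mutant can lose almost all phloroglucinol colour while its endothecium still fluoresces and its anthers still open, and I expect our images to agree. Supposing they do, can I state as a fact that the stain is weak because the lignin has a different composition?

No, I can only call that likely. The reasoning is good: phloroglucinol responds chiefly to coniferaldehyde residues, so lignin with fewer of them could fluoresce and still stain poorly. The step I would be assuming is that similar-looking fluorescence means a similar quantity of lignin, and a moderate drop can escape the eye. Matched confocal images of cleared anthers, excited at 405 nm and collected at 420–530 nm, give me a useful second view. Establishing either quantity or composition takes chemical analysis.

I can be firmer about poor shedding, which in this mutant comes from pollen abortion. To document it, I will show toluidine blue sections from stages 11 to 13, with opening assessed at 13, and Alexander-stained intact anthers, using wild type and at least three biological replicates. I must not imply that the lignin change kills the pollen. Even a complemented line recovering both traits would not establish that link.

My sentence will read, "Weak staining with retained autofluorescence probably reflects altered lignin composition, although a moderate reduction in content is not excluded."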